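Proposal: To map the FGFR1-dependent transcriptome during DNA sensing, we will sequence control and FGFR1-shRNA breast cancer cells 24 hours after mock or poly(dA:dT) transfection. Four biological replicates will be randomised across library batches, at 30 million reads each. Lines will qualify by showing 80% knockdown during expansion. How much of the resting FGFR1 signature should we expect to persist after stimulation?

Review: Batch confounding, the customary objection, is dealt with by your randomisation.

My concern is that you compare a perturbation's effects in two conditions while establishing its strength in only one. If the second condition weakens the perturbation itself, its downstream effects can fade, which looks just like a change in regulation.

You may therefore see less of the signature after stimulation than a sustained depletion would give. It would be tempting to write that DNA sensing overrides FGFR1 signalling, when the knockdown cells might just have their FGFR1 back.

A 24-hour exposure to poly(dA:dT) can partly or wholly reverse shRNA silencing of this transcript, with no induction in control cells. Evidence is sparse and the cause unresolved, so I can't predict the extent in your line.

Please run FGFR1 qPCR on all sixteen harvested RNAs before making libraries. Plot every group relative to mock-treated controls, and test the shRNA-by-stimulus interaction on ΔCq. If the stimulated knockdown samples approach control levels, a missing signature will be uninterpretable, and the sequencing money should go to knockout or acutely inhibited cells.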